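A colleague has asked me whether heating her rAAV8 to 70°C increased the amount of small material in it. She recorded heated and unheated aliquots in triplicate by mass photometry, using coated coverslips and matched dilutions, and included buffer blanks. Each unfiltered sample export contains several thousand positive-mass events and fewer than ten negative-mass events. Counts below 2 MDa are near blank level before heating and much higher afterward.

Dismissing the extra counts as a surface artifact would throw away the change she is looking for. That concern arises when capsids repeatedly bind and unbind, as unheated rAAV8 does on bare glass. There I would see a substantial negative capsid peak and a low-mass spread on both sides of zero, and a treatment that changed adhesion would change the background.

Her exports are unfiltered and contain almost no negative events. Unbinding/(binding + unbinding) is essentially zero in both conditions. The capsids stay where they land, so there is no unbinding background to distort the comparison.

I can do the ordinary analysis. I will count events between the detection limit and 2 MDa over equal recording times, subtract the matching buffer counts, and compare heated with unheated aliquots using the mean and spread of the replicates. Provided the increase exceeds that scatter, I will tell her that heating produced more small material. That description covers both protein pieces and released DNA, and it answers the question she asked.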